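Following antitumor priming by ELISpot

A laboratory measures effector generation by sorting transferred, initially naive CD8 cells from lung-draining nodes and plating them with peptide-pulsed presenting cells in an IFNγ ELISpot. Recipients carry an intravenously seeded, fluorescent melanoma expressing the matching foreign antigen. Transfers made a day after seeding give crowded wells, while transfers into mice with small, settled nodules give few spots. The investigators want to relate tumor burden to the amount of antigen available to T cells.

Spot counts are commonly read as a gauge of antigen supply, but a cell that never met antigen and one that responded without acquiring IFNγ both leave no spot. With established melanoma lung nodules, expect the latter. Even small, stable nodules can activate naive CD8 cells in tumor-free nodes while generating few effectors. The crowded early wells are probably an injection artifact, possibly reflecting activation of presenting cells by dying tumor cells.

The most valuable change is to measure recognition independently.

1. Stain donor cells for CD69 24 hours after transfer, before it fades. Harvest parallel mice at five days for ELISpot, plating equal donor numbers and recording dye dilution during the sort.
2. Apply those fixed intervals to transfers at about one week and after nodal invasion. Include unchallenged recipients, and reserve day 1 as the positive control.
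3. Include a stable, noninvasive line, because aggressive melanoma can enter the node between transfer and harvest.
4. Test nodes at both times by qPCR for a tumor transcript against a housekeeping gene. Unchallenged nodes define the cutoff, and spikes of 1 to 1,000 tumor cells define sensitivity, which can reach about ten cells per million. Confirm using the fluorescent label.
5. Assay IL-4, IL-5, IL-9, IL-10 and IL-17 to exclude a different effector program.

Sparse spots with baseline CD69 suggest ignorance. Sparse spots despite normal CD69 and division suggest incomplete differentiation. If that pattern occurs in clear nodes draining the stable line, neither invasion nor progressive growth is required. Weak dendritic cell activation and suppressive factors draining from the tumor both remain possible causes.

Support for this pattern is narrow, and other laboratories have not always seen it. Confirm it with these paired readouts for your own antigen and tumor site.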